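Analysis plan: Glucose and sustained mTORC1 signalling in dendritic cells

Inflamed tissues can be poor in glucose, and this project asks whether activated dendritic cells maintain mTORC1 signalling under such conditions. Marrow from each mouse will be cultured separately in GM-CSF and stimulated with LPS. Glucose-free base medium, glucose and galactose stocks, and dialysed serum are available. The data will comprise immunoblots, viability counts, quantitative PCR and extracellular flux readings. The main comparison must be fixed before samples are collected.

The primary comparison will be pS6K, relative to total S6K, in 1 mM versus 10 mM glucose with no replacement sugar, paired by mouse. Further arms at 5, 2 and 0 mM will locate the threshold. All media will be applied after 8 hours of normal activation and a wash, with harvest 20 hours later. Rapamycin at 20 nM will define full inhibition.

We will conclude that signalling depends on glucose if pS6K and pS6 decline in viable cultures, with increased pACC supporting AMPK involvement.

The 10 mM galactose arm will not decide this question. Galactose relieves the nitric oxide block on respiration, preserving energy supply, so unchanged pS6K there is expected even if mTORC1 responds to glucose shortage. This arm will instead identify glucose requirements apart from energy stress, with a glucose-plus-galactose control for direct effects.

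Glycolysis will be calculated as basal acidification minus that after 2-deoxyglucose, and ATP-linked respiration as basal oxygen consumption minus that after oligomycin. HIF1α and Phd3 mRNA will be secondary outcomes, because both can fall without mTORC1 inhibition. Conclusions will apply only to the sampled time.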